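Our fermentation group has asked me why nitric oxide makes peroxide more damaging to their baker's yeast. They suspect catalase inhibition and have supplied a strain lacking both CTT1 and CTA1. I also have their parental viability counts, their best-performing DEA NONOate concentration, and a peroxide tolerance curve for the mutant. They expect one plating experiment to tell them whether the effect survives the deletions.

One experiment may do, provided it includes much less donor than they normally use. Their optimum might be high precisely because catalase takes a lot of NO to inhibit. In E. coli, a second sensitizing route, respiratory blockade, saturates early, while excess NO protects against peroxide. Removing catalase lets those two effects cancel at the old optimum. I do not know whether yeast has comparable protection, so I need to look for it.

I will measure the smallest donor concentration that halts the mutant's oxygen uptake in our medium, since pH changes NO release. My series will contain zero, that concentration, 2.5 and five times it, and their favorite dose. I will cross these with no peroxide, a growth-arresting concentration, and one on either side.

For every pair, surviving fractions give I = log10[S(both) / (S(donor) × S(H2O2))]. Negative I at low donor, fading at high donor, would support another target masked by protection. Zero at their usual dose would settle nothing. I need sensitization to be absent everywhere before saying that catalase is the only detectable target.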